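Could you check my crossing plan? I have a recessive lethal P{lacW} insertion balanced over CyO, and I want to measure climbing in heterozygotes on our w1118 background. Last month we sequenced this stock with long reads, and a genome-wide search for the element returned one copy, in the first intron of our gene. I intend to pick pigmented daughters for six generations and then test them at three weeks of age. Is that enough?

Yes, follow the eye colour as you propose. Pigment becomes misleading when a stock carries a second mini-white insertion. The two can recombine apart in females, and someone keeping the reddest flies may lose a paler intended allele. Such a stock needs a separate, genotyped line for every shade. Your sequencing found one element, in the right gene, so a pigmented fly is a carrier and one line will do.

1. Cross the stock to w1118 and collect pigmented, straight-winged virgin daughters.
2. Mate several of them to w1118 males, and repeat for your six generations. Use carrier females because males lack meiotic recombination and would pass on the old chromosome intact.
3. In the final cross, collect pigmented flies and their white-eyed siblings from the same vials. The siblings are your controls.
4. Rebalance some carriers to maintain the lethal allele, preferably with a balancer stock in the same background.
5. Test climbing at three weeks, matching sex and time of day, with several independent vials per genotype.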